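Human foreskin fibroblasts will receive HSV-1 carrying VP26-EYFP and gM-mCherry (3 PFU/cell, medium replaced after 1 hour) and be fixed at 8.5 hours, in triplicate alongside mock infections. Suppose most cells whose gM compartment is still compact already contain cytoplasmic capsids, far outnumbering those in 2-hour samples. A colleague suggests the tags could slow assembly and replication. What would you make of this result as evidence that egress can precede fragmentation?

This would be good evidence that capsids can leave the nucleus before the gM compartment fragments. The two events are scored in the same cell, so their order can be read directly. The large excess over the 2-hour samples shows that the cytoplasmic capsids are mostly progeny, since leftover inoculum would not increase with time.

The tags may well slow the virus, but the claim concerns the order of events, and a general delay would simply move both later. To create this pattern falsely, tagging would have to hold back fragmentation relative to egress enough to reverse their order in most of these cells. Impaired capsid assembly pushes the other way, postponing the arrival of cytoplasmic capsids and making them harder to find while the compartment is still compact. The suggested slowing therefore does not undermine the inference.

I would report the fraction of compact-compartment cells containing cytoplasmic capsids for each replicate, giving 8.5 hours as the sampling time for this virus. Fragmentation is not a prerequisite for nuclear egress in these cells.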